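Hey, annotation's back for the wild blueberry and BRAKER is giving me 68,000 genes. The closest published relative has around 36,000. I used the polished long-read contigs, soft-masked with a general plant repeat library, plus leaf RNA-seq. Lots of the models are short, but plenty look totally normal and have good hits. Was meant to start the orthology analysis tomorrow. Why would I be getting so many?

My best bet is that you're counting multiple haplotypes, with transposons adding more. Hold the orthology and run BUSCO on the assembly and longest-isoform proteins.

1. High duplication plus an oversized assembly suggests retained haplotypes. Check ploidy with GenomeScope2 and Smudgeplot, since lowbush blueberry is usually tetraploid. If diploid, run purge_dups. If tetraploid, the count may be real, so use one representative haplotype or ploidy-aware GENESPACE.
2. Many TEsorter hits among the proteins indicate undermasking, common with generic libraries. Remask using EDTA or RepeatModeler2.
3. Excess short, unsupported, single-exon models suggest overprediction. Drop those lacking expression, homology and domains, remembering that leaf RNA misses many real genes.

Then rerun BRAKER3 with your RNA-seq plus OrthoDB Viridiplantae proteins, and count genes rather than transcripts.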